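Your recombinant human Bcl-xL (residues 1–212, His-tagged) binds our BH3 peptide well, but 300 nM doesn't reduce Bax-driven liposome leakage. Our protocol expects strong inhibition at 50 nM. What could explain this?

The likeliest explanation is the missing membrane anchor. Residues 1–212 retain the BH3-binding groove but lack most of the C-terminal tail that targets Bcl-xL to membranes, where it captures tBid and Bax. Truncated protein can therefore be well folded and bind peptide normally, yet need micromolar concentrations to inhibit leakage. Check whether your protocol's 50 nM figure was obtained with full-length protein, and if so, switch to residues 1–233. An N-terminal His tag leaves the anchor free. Confirm the tail by intact mass, since it can be clipped in E. coli and the shortened protein still binds nickel and looks much the same on a gel.

Three other causes are worth considering:

- The activator may be saturating Bcl-xL. If you trigger Bax with micromolar BH3 peptide, it can occupy all 300 nM. Use about 20 nM cBid with 100 nM Bax, then reduce the activator until leakage is submaximal.
- The leakage may bypass normal activation. Detergent-exposed or aggregated Bax can be active on its own, and some peptides lyse liposomes directly. Test Bax, activator, Bcl-xL and their storage buffers separately. Each should give under about 10% release. If Bax fails, isolate fresh monomer by gel filtration without detergent.
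- There may be less active Bcl-xL than you think, since good peptide binding can come from a partly active sample. Spin a fresh aliquot, check its A280 and titrate against peptide well above the Kd to confirm roughly 1:1 binding.

The quickest test is one plate with those controls and a Bcl-xL titration from 50 nM to 10 µM, alongside 50 nM full-length protein if available. Incubate Bcl-xL with liposomes and activator for 10 minutes and add Bax last, because it won't close existing pores. Compare time courses, as endpoints can hide slower leakage. If full-length protein works and the truncated form needs far more, the anchor is the problem. If both fail and the full-length tail is intact, look at the activator and Bax.

To keep using this construct, try tethering it to liposomes containing 2 to 5% nickel-NTA lipid. A C-terminal His tag best mimics the natural anchor, but may not fully replace it, so compare with full-length protein. Omit EDTA, use untagged Bax and activator, and confirm that ABT-737 or A-1331852 reverses any inhibition.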